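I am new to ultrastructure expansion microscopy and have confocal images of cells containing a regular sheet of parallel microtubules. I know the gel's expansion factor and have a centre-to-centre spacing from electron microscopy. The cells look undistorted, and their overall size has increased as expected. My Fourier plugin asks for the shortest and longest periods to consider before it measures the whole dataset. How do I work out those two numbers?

Get them from a preliminary measurement of the sheet itself. Multiplying native spacing by the gel factor gives only a rough guide, because structures in the same cell can expand differently. For instance, *T. brucei* corset microtubules end up about 300 nm apart where 235 nm is predicted. That implies sixfold expansion, although the gel, cell length and circular axonemes all suggest about 4.7-fold.

Crop about ten areas where the sheet lies flat near the coverslip, and make average projections of that layer only. Begin with generous limits of 0.8–2 times your predicted period, looking perpendicular to the microtubules. Write down where the strongest band starts and ends, with period = 1/frequency. Check by inverse transformation that it carries the stripes and that little striping survives without it.

Your two numbers should bracket the measured mean widely enough to include the variation among those areas. Repeat this whenever the structure, species or protocol changes. When publishing, give period divided by native spacing as an apparent local factor next to the gel factor, remembering that the electron microscopy reference may itself have shrunk.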